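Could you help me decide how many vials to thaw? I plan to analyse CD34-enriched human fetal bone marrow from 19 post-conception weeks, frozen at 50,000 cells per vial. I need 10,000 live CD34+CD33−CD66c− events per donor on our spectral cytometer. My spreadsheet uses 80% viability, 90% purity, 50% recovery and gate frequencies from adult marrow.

Your vial count rests on two markers dividing up a fetal population as they do an adult one. Labels that look exclusive in one setting often pick up additional populations elsewhere. PCR primers thought specific to one diatom genus, for instance, also amplify another in Arctic water, shrinking the apparent share of each true species. If your antibodies similarly catch uncommitted progenitors, the double-negative gate will shrink, leaving you short of events and possibly of stem cells.

In second-trimester fetal liver, CD66c and CD33 each cover much of the CD34+ population. Fetal marrow needs its own measurement, but don't budget on CD66c-positive cells being rare.

Use a pilot aliquot to stain the two separately, alongside CD34, CD38, CD45RA, CD90 and CD49f, with fluorescence-minus-one controls. Check whether your gate retains the phenotypic stem cells. Measure the double-negative frequency directly, since the markers may be correlated. Then divide 10,000 by that frequency times 0.8 × 0.9 × 0.5. If it were 10%, you would need about 280,000 cells, or six vials per donor.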